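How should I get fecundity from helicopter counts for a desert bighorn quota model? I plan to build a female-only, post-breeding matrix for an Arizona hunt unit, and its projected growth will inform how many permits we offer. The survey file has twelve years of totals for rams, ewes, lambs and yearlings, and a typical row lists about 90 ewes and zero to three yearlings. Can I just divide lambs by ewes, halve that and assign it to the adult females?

**Best answer:** Look at your yearling column first. Southwestern desert bighorn surveys often list few or no yearlings alongside 50 or more ewes. The probable cause is that observers call a varying share of both yearling sexes ewes, although yearlings could also be scarce, overlooked or, if male, called rams. Nonbreeders among the "ewes" dilute your ratio, so assigning it only to adults would produce too few lambs.

1. For each sex, compare recorded yearlings with half the previous year's lambs times a plausible survival rate, allowing for coverage. If they agree, your plan is fine. If they keep falling short, continue.

2. Calculate R = lambs / (ewes + all yearlings), including male and unclassified yearlings. This lowers the mean ratio by up to about a tenth of its value. Confusing ewes with yearlings cannot alter that total, and little changes if yearlings truly are rare.

3. Give adult females R and yearling females 2R, then multiply both by the female share of lambs, usually 0.5. This is the step that undoes the dilution. Yearling females seldom lamb, but here each represents herself and one male in the denominator.

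4. Confirm that you recover the lamb count before halving. With 120 ewes, 15 yearlings of each sex and 60 lambs, R would be 0.40. Adults return 48 lambs, and doubled yearling females supply the other 12. Recovery is exact when the yearling sexes are equally numerous and the model's yearling share equals the survey's.

5. Use photographs or marked sheep to verify that yearling males reach the denominator. If many don't, doubling overstates recruitment. Try replacing 2 with one plus the yearling males per yearling female in the denominator, and test that version too, since it is unproven in practice.

Recovering the lambs is built in, and whether pooling forecasts growth better remains unsettled. If your shortfall persists, use R and 2R, and compare projections with later abundance estimates before setting permits.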